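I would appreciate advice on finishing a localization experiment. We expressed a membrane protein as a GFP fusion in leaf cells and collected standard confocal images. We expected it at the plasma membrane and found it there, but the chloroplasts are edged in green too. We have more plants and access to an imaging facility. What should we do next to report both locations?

Measure the fluorescence lifetime of that green edge before claiming a second location. Standard GFP imaging can show chloroplast autofluorescence as a convincing envelope pattern, however far away chlorophyll's main emission lies. Shape cannot identify the source, but decay time can help.

Ask the facility to compare three regions in the green channel: the edge, the chloroplast interior and the labeled plasma membrane. The last provides your GFP standard, generally 2–3 ns, and background tends to be shorter-lived. Spectral unmixing with GFP and unlabeled chloroplast standards can substitute.

Bring cells without GFP and view them at the same power, gain and display scale. Support for this artifact is only qualitative, so you need to see its size locally.

Next, optimize wavelengths, beginning around 482 nm excitation and 525–542 nm detection. Regard the edge as background if it lacks GFP's lifetime or drops out while the plasma membrane remains bright.

If it is GFP, use markers or immunogold to establish which compartment holds it. Until then, report one location and describe the edging as possible autofluorescence.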